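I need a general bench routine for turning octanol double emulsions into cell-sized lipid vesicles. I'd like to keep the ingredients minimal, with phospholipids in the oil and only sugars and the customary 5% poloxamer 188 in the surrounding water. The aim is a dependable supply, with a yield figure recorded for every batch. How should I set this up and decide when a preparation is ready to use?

A quick yield based on oil separation would count burst vesicles as successes. Without glycerol, 5% poloxamer preparations can rupture while dewetting, though not every lab sees this. I'll check mine against 0.1% w/v, keeping delivery identical, labeling contents and membranes, and recording filled oil-free and capped vesicles separately. Rupture confined to 5% means switching to the salt-free 0.1% recipe with nothing added downstream. For lingering caps, a minute at 2,000 × g rescues some salt-free, roughly 16 µm DOPC/DOPG samples. I'll release batches on their intact, oil-free count.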